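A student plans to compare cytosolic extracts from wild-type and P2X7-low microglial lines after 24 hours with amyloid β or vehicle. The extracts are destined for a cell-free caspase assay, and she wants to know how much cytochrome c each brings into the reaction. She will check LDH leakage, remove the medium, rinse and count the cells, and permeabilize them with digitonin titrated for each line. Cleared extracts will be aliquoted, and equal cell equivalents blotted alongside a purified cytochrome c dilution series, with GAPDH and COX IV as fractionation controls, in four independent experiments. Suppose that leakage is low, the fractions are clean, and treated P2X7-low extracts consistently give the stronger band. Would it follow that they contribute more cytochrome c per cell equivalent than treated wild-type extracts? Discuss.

The quantity she wants is the cytochrome c delivered by a given amount of extract, so I ask what could separate band strength from that amount. Over 24 hours, amyloid β could kill or detach more cells in one line, and their contents would leave with the medium. That would matter for estimating total release across the culture. Here, however, she counts after rinsing, and discarded material enters neither the blot nor the reaction. Low LDH leakage also argues against many counted cells having already emptied.

Mitochondrial contamination deserves more thought because the pools are so unequal. If, as a rough illustration, five percent of cytochrome c were cytosolic, damaging another five percent of mitochondria would double the signal. COX IV is anchored in the inner membrane, so its absence cannot completely exclude outer membrane damage by digitonin. Titrating for each line reduces that risk. More decisively, any cytochrome c freed during preparation is still in the extract and still goes into the assay. The same holds if one line has larger cells or more mitochondria, since that would explain the difference without invalidating it.

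Could the blot itself mislead? Assuming very roughly a tenth of a picogram per cell, a hundred thousand cell equivalents with ten percent released would supply about a nanogram, which is a plausible amount to detect. The purified dilution series shows whether her bands fall within the responsive range. Saturation would ordinarily compress a difference, and it would not consistently create one in the same direction. Because she blots aliquots of the cleared extracts, she is measuring the material she will actually use.

I am fairly confident that it follows, and I would proceed as planned. Treated P2X7-low extracts very likely contribute more cytochrome c per cell equivalent than treated wild-type extracts. The risk of error would arise mainly from extending that reading to greater release in intact cells, a causal role for P2X7, or stronger caspase activation.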